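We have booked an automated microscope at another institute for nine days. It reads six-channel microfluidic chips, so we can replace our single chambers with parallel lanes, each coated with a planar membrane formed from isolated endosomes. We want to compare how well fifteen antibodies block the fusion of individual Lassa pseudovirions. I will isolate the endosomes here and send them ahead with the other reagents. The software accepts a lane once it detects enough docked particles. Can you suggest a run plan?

Ship the endosomes at 4 °C, separately from anything on dry ice and shielded from frozen packs, and ask the recipient to refrigerate them. Endosomes that have been frozen can yield misshapen membranes with normal docking and no fusion. The vesicles still have to spread into a bilayer on a chip, so your software could accept every lane while all fifteen antibodies seemed to block completely.

Isolate just before shipping so that transit and imaging together take no more than two weeks. Plan on losing something like a quarter of the fusion efficiency by then. This estimate is thinly supported and does not cover transport or precoated chips, so measure a baseline at home, repeat it on arrival and coat lanes as you go.

Reserve one lane per chip for buffer without antibody. Accept the chip only if its membranes are smooth and that lane shows fusion. With efficiency defined as fused/docked, report 1 − (antibody efficiency / control lane efficiency). Raise the particle target as the control weakens, and replace the endosomes if the loss goes well beyond a quarter.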